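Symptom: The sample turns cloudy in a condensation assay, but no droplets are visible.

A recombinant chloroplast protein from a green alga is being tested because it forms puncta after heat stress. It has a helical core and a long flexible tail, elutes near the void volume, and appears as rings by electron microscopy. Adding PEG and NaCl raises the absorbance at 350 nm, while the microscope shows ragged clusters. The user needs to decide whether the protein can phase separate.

A crowding assay reports on the assembly state that goes into the tube. Rings can tie up the flexible regions needed for condensation, so PEG may clump them even when their subunits could form droplets. Release the subunits before testing again.

1. Titrate urea, monitoring size by light scattering and secondary structure by circular dichroism. Take the lowest concentration that dissociates the rings and spares the core, because urea also weakens condensation. Some helicity is normally lost on disassembly.

2. Put the protein in urea before it encounters PEG or salt, and maintain the chosen concentration in the assay. When this premix is a fraction f of the total volume, the second solution needs urea at (final urea − f × premix urea)/(1 − f).

3. For a 3 M target, combine equal volumes of 64 µM protein in 4 M urea and a solution of 2 M urea, 200 mM NaCl and 20% (w/v) PEG 8000, both in 20 mM HEPES at pH 7.6. These amounts derive from one bacterial protein, so adjust them to your titration.

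4. Prepare four samples: protein in buffer, in urea, in PEG with salt, and in PEG with salt and urea.

5. Keep them at room temperature. Measure turbidity at 350 nm at five minutes, and classify them by differential interference contrast at fifteen. Rings, clumps and droplets all scatter light.

6. If possible, test an assembly-defective mutant without urea. Droplets there point to disassembly as the cause, rather than denaturation.

7. Map protein and salt concentrations, preferably with the mutant, since urea probably shrinks the apparent condensation range.

8. Assess fluidity by fusion, wetting or photobleaching recovery, as spheres can be partly gelled.

Do not use this procedure if the core unfolds before the rings separate, or if oligomerization itself drives condensation. A positive result shows a capacity to condense, but leaves the nature of the algal puncta open.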